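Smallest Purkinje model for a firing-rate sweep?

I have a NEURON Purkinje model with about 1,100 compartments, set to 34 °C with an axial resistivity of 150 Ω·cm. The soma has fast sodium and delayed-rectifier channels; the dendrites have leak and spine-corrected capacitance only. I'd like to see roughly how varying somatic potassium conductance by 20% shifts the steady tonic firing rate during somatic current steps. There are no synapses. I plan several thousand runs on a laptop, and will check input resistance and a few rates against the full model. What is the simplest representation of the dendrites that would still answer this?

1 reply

Because your dendrites are passive and receive no synapses, their only job is to load the soma electrically. Branch identity is irrelevant, and there are no dendritic calcium spikes to preserve. What matters is how simple a circuit can draw the same current as the tree throughout a firing cycle.

The tempting choice is to fold all the leak and capacitance into the soma. Purkinje trees are fairly compact at steady state, so this could match input resistance nicely. However, a steady firing rate is built from fast voltage changes. At 150 Ω·cm, a dendrite two micrometres across has a length constant of only about 100 micrometres at 1 kHz, and less after spine correction. A spike therefore charges just the nearby membrane. Lumping makes the somatic channels charge the entire tree at once, which risks shrinking or abolishing spikes.

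That bears directly on your sweep, since delayed-rectifier activation depends steeply on spike height and width. Distort the waveform and a 20% conductance change can have a different effect on rate, even after you retune the baseline. Shrinking the capacitance to rescue spikes would instead misrepresent the slow charging between them.

One dendritic compartment behind a coupling resistance does much better, but that single resistance has to govern both the rapid drain during a spike and the slower return of charge afterwards. Splitting it into a small proximal load and a large distal one separates those jobs at almost no computational cost. Temperature adds no complication if the somatic kinetics stay unchanged, and the spine correction carries over when you fit to the original tree.

I would keep the soma intact and attach two passive compartments in series, fitting them to the full model's passive somatic impedance from DC to about 1 kHz. Put your planned rate comparisons at both conductance extremes, including a low current. For rough rate shifts, those three compartments will very probably be enough.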